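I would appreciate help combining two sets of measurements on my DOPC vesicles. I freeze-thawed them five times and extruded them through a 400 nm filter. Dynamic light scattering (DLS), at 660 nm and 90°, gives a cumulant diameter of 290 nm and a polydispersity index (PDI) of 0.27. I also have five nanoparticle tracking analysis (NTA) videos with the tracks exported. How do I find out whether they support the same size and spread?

Your vesicles probably straddle 350 nm, where the calculated scattering of a thin shell vanishes for your optics. That weight also peaks around 225 nm, so converting NTA to intensity is likely to trim both ends of your distribution. Expect a converted relative variance roughly 40% beneath PDI, with the gap between means still there. Work with the native counts instead.

First, recover the distribution from each video by iterative maximum likelihood. Initialise all bins equally, and finish once chi-squared for the mean squared displacement histogram changes by less than 1%. Avoid forcing a lognormal, which usually narrows the result.

Next, divide each bin count by the total to obtain pᵢ. Compare m = Σpᵢdᵢ with 290 nm, and RV = Σpᵢ(dᵢ − m)²/m² with 0.27.

At such a high PDI, a mean 25–40% below DLS would be unsurprising. RV should usually land within 0.05 of PDI, occasionally 0.08. Beyond those rough guides, test both instruments with monodisperse beads and inspect for aggregates.

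Finally, present both widths with their weightings and replicate variation. If they agree, call the sample polydisperse without claiming either width is exact.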